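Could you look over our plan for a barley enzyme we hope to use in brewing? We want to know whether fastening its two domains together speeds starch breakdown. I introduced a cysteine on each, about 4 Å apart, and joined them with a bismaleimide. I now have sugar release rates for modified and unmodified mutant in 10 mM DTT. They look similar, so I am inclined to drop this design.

Each rate you measure sums the contributions of fastened and free molecules. Your unmodified sample may be mostly fastened too, because neighboring cysteines can spontaneously form a disulfide that persists in routine DTT. With equally effective locks and additive activities, a prelocked fraction f limits the apparent gain to 1/f.

Keep the design until you have a free baseline. Reduce some mutant thoroughly, strip out the reductant and immediately crosslink it. Compare this reference, unmodified mutant and wild type across 0, 10, 25, 50, 100 and 150 mM fresh DTT. Include matched blanks, since DTT interferes with many sugar assays.

Activity lost only from unmodified mutant implicates a disulfide, whereas losses everywhere suggest general inhibition. Use the mildest treatment giving a low plateau in unmodified/crosslinked activity, trying 100 mM at pH 8 for 30–60 minutes at room temperature first. Keep that concentration during both assays, or use a single-cysteine variant if detection fails.

These conditions are untested, and the precedent is one helicase, so verify reduction by mass spectrometry after acid quenching and denaturing alkylation.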